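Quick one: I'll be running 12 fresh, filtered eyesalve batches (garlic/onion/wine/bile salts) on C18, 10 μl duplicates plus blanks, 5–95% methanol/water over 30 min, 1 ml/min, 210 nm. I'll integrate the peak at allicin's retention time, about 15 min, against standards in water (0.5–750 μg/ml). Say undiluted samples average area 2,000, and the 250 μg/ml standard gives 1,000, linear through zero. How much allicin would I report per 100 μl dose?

The main thing to consider is whether allicin from the salve behaves like allicin from your standard. It arrives with wine ethanol and bile salts, which could in principle shift its retention. But your 10 μl plug enters a flow of 1 ml/min, so the ethanol washes through near the solvent front while allicin is held on the C18. It then waits for roughly 50% methanol to carry it off. The small load of bile salts is unlikely to alter the column enough to move it by a peak width, so I would expect the retention times to match.

Another compound could elute alongside it, since 210 nm is not selective. To inflate the result by 20%, that compound would need an area of over 300, equivalent to about 80 μg/ml of allicin. Sugars and most organic acids leave early, bile salts generally leave later, and allicin is normally the dominant thiosulfinate in crushed garlic. Crushed garlic yields roughly a few milligrams per gram, so your implied concentration is also reasonable. A spectrum comparison across the peak would be an easy confirmation, but nothing here suggests misassignment.

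Allicin also has to survive the queue. Twenty-four sample injections, plus standards, blanks and re-equilibration, will take most of a day. In cool, mildly acidic aqueous solution it generally decays over days or longer, so a chilled autosampler should keep losses small for both samples and standards.

Your concentration is 250 × 2,000/1,000 = 500 μg/ml, which lies within the calibration range. The injection volumes cancel, provided that the standards are also injected at 10 μl, and there is no dilution factor. Multiplying by 0.1 ml, I would report an average of 50 μg of allicin per 100 μl dose of fresh eyesalve.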